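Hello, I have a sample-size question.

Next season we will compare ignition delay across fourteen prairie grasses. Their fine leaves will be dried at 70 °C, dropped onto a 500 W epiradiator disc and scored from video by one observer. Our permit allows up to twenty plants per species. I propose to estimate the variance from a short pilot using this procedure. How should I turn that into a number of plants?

Before calculating anything, ask what that variance would represent. When a stimulus is so powerful that responses are effectively immediate, the scatter reflects handling, and the differences of interest are flattened. With thin leaves on a hot disc, your pilot could look reassuringly tight while containing almost no information about species. Even twenty plants would be unlikely to rescue it.

Fine grasses can ignite instantly on direct contact at 500 W, so weaken the heating first. Put 0.2 g samples on wire mesh about 1 cm above the disc, at a measured 370–400 °C, where species typically average 1–4 s. Confirm that the quickest clearly outlasts placement and the slowest still flames. Then run the pilot at that fixed height, and base your power calculation on its between-plant variance and the smallest difference you care about.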